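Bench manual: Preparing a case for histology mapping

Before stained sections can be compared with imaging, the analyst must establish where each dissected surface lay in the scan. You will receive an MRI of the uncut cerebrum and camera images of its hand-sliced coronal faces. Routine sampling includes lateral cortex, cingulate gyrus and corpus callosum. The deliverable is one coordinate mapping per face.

1. Outline each hemisphere as a separate MRI volume mask. The halves seem to shear under the knife while the gap between them changes, so fitting them together can leave medial tissue misaligned.
2. Reduce the image to grayscale at voxel size. Compare it with MRI using MIND neighborhood descriptors, because raw brightness does not correspond.
3. Run rigid, affine and in-plane alignment independently for both masks, giving each side its own starting position. Use around 32 Gaussian control points for the warp.
4. Conclude each run by adjusting in-plane and through-plane displacements simultaneously, because sideways warping cannot retrieve anatomy from another depth. Leave room for shifts of 6 to 7 mm, which a 3 mm cap would truncate.
5. Join the runs with T = wT_left + (1 − w)T_right, ramping w from one to zero over the midline to keep central blocks continuous. No ramp width is validated, so choose one that aligns the callosum without folding.
6. Overlay gray-white contours and measure landmark errors. Revisit depth wherever the gyral pattern differs, since stretching would only disguise the mismatch.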